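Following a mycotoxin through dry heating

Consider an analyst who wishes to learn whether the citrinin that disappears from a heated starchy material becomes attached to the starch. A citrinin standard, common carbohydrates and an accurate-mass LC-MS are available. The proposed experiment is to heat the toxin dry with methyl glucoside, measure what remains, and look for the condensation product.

A falling citrinin signal arises from any reaction that consumes the toxin, so it cannot measure binding. Methyl glucoside deepens the fall while producing, at most, trace identifiable conjugates. Use starch itself. Dry-heat it with citrinin (140 °C, 60 minutes), then release small conjugates with heat-stable α-amylase (95 °C, 30 minutes). Search in positive mode for citrinin + sugar − H₂O − CO₂, at m/z 369.154 and 531.207. Since digestion might also generate these, include heated starch dosed equally with citrinin immediately before the enzyme. Assign binding to the heating step when the signals occur chiefly after co-heating.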